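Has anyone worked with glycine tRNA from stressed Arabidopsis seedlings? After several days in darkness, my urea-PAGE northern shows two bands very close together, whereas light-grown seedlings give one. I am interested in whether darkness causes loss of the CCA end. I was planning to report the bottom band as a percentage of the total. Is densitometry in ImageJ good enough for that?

**Best answer:** ImageJ is fine for unsaturated images, but first find out which band, if either, lacks the tail. Losing three nucleotides does not guarantee faster migration. Tailless tRNA-Thr from starved Trypanosoma brucei runs above intact tRNA on 8% polyacrylamide/7 M urea gels, possibly because of persistent folding. I would not assume either order for your plant tRNA.

Strip off amino acids with mild alkali. If the doublet collapses, you were seeing charging. If it remains, perform a splinted adapter ligation that works only on a complete CCA end, and blot the products next to unligated RNA. The band that shifts is intact, and the one left behind is your trimmed candidate. Include light-grown RNA to show that the reaction works, and use leader and trailer probes to exclude a precursor.

Next, sample seedlings in light, in darkness and after their return to light. Tailless sequencing reads should track your candidate, although the percentages need not match. When all this agrees, report 100 × trimmed / (trimmed + intact), leaving out any tRNA halves.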